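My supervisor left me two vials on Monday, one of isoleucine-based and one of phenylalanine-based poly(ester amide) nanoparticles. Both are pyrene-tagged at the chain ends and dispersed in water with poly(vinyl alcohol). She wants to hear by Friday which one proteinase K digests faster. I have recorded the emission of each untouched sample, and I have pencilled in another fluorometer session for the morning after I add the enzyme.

The signal comes from the tag sensing local polarity, and inside these particles it already senses something like water. That puts I_III/I_I near 0.61 at the outset. As chains are cut, it climbs to about 0.67–0.69, then may sag towards 0.65, possibly because the pieces cluster. By tomorrow morning both samples could have passed their maxima and look alike, so my booking has to change.

I will reserve a long day, with room to overrun, and run both at 37 °C with 6.5 µg/mL particles and 167 µg/mL enzyme. Exciting at 339 nm, I will track the 387 nm intensity divided by the 376 nm intensity, starting before addition. Scans will be minutes apart initially, then regular until the curves flatten.

An increase over baseline that enzyme-free cuvettes lack means digestion, and whichever sample tops out first is faster. Its top does not mean it has finished. The supporting evidence is narrow, so I will also verify the upward response with 2 mM NaOH, 24 hours at 37 °C, and watch particle loss by scattering.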